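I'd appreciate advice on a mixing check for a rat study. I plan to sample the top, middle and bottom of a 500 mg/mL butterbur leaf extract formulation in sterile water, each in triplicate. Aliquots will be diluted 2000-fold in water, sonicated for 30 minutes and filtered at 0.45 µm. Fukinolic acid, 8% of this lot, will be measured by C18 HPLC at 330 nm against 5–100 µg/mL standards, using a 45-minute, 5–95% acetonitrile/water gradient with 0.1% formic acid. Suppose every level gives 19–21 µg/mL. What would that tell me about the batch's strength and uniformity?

Detection at 330 nm is the useful detail, because fukinolic acid's caffeoyl group absorbs strongly there, while water, acetonitrile and formic acid absorb almost nothing. A solvent or vehicle peak would have to coelute and equal about 1 µg/mL of analyte to shift your result by even 5%. That is implausible with these liquids, whose trace gradient peaks would be far smaller.

Your formulation should contain 40 mg/mL fukinolic acid, giving 20 µg/mL after dilution, comfortably within the standards. Readings of 19–21 µg/mL therefore represent 95–105% of target, equivalent to 475–525 mg/mL extract. With top, middle and bottom agreeing this closely, the batch is at its intended strength and uniformly mixed.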